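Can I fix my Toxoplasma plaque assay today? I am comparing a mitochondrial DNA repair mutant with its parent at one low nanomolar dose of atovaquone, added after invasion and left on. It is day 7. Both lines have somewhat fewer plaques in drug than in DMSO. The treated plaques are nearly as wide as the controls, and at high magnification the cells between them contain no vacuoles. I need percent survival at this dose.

Yes, fix the treated and control plates today.

A day-7 count misleads when survivors grow so slowly under drug that they have yet to clear the monolayer. That can happen with mitochondrial repair mutants in micromolar atovaquone, where apparently empty wells hold clusters of healthy vacuoles. In your wells, both lines have made nearly full-sized plaques and there are no vacuoles between them. Nothing points to survivors waiting to become countable, and further incubation would let the existing plaques run together.

Remove the medium, fix with methanol, stain with crystal violet, and count under a stereomicroscope, including any small plaques. Average the replicate wells. For each line, calculate 100 × mean plaques in atovaquone / mean plaques in DMSO. Using each line's own control corrects for differences in how many viable parasites you added.

Repeat the experiment independently before claiming a difference, and state the concentration and fixation day. Your result applies to this dose, so it will not tell you how the lines compare at much higher concentrations.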